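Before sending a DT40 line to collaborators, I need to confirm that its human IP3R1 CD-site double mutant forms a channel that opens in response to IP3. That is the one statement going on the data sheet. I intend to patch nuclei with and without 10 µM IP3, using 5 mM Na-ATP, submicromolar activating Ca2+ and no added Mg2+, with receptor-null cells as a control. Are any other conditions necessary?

Your conditions are enough. You would need 100 µM Na-ATP if you were testing how well high Ca2+ shuts this mutant down, because its weakened inhibition can pass for normal at 5 mM. Your data sheet claims only that IP3 opens the channel, and for that you simply want frequent, unmistakable openings.

Go ahead at 5 mM. Collect enough patches to show that activity appears with IP3 and is absent without it and in the null cells, then list the recording solution beside your statement.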